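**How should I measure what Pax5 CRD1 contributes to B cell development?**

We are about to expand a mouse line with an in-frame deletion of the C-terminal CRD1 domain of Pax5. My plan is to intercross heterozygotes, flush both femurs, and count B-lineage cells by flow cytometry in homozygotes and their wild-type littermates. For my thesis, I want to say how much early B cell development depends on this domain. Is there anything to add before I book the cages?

**Best answer**

Add mice carrying the deletion over a null allele (Δ/−). Homozygous deletions that remove CRD1 raise Pax5 protein about two- to threefold in pro-B cells, so your comparison changes both the domain and the dose. Over a null, protein comes nearer normal and the developmental defect gets worse. Homozygotes alone may therefore undersell CRD1, even if they look badly affected.

You will need a Pax5 null line and some extra cages.

1. Cross Δ/+ with +/− mice. Expect a quarter each of Δ/−, +/−, Δ/+ and +/+ pups. Keep your Δ/+ intercross going to supply Δ/Δ.
2. Measure Pax5 by intracellular flow cytometry in stage-matched Δ/−, Δ/Δ, +/− and +/+ cells. Use an antibody against a region the mutant retains, such as amino acids 154–284. Subtract the background of non-expressing cells, then divide by the similarly corrected +/+ signal.
3. Count marrow pro-B, pre-B and immature B cells in those four genotypes side by side at 3–5 weeks. Define pro-B cells without CD19, because the severest mutants largely lack it and their cells would fall outside your gate.
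4. Present the counts for both mutant doses, each with its protein level.

The milder homozygous defect probably reflects a surplus of weakened protein making up some of the lost activity. However, Δ/− could err in the other direction. One copy may supply too little when Pax5 first switches on, even if the surviving cells stain adequately later. Your +/− mice show the cost of losing one normal copy, but cannot rule out a one-copy effect on a weakened allele.

In the thesis, make firm claims where Δ/Δ and Δ/− agree, and call the differences dose-dependent. Book cages for both crosses.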